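A microbiologist would naturally assume that a protein digested when protease is added to whole bacteria was on their surface. I read today that engineered proteins can make the envelope leaky, so internal protein disappears too, while the customary anchored control survives, possibly because it is harder to reach. What I take from this is that treatments overreach, and a sturdy control can conceal it.

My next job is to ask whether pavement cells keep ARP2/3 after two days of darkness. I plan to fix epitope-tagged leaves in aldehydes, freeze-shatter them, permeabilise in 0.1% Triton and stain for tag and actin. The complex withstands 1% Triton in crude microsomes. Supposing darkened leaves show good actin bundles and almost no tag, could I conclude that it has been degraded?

My detergent, like their protease, may remove more than I intend, and actin is my sturdy control. It shows that antibodies got in, but says little about what got out. The cases share a logic rather than a mechanism: they overestimate surface display, whereas I would underestimate the complex and blame the darkness.

So I couldn't conclude that. ARP2/3 can wash out of aldehyde-fixed leaf cells whatever it withstands in microsomes, presumably through incomplete anchoring. The size of the loss is unknown, and saponin is an untested escape.

I will crosslink with MBS, using 400 µM for 20 minutes before any aldehyde, then 200 µM during the hour in 2% formaldehyde and 0.5% glutaraldehyde. Both baths get 0.05% Triton, and the later 0.1% soak can stay. Only then will I compare darkened and lit leaves, scoring actin-positive cells.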